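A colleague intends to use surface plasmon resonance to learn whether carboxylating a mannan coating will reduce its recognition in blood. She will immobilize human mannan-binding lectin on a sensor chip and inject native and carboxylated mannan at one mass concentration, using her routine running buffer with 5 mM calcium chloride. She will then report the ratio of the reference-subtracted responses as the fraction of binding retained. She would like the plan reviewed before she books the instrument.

The difference between these two polymers in a lectin assay can depend on the buffer's calcium content. In bead sandwiches with this lectin, carboxylated mannan gives the lower signal. Going from 5 mM calcium chloride to 30 or 100 mM raises that signal and leaves the native one unchanged, although some gap remains. The size is uncertain, and sandwich signal is not a direct measure of affinity, so she must check what happens on her chip. Her single ratio could not reveal such a dependence.

I recommend these changes.

1. She should run both polymers at 5, 30 and 100 mM calcium chloride. Each level must be the same in the sample and the running buffer, through association and dissociation, and have its own blank injections.
2. She should replace the single concentration with dilutions that reach below saturation, since a native response at its maximum could hide a change. The sandwich starting range of 100 to 0.78 ng/mL may not suit a chip, so her own curves should set the range.
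3. If the gap varies, she should test the 5 mM buffer with 75 mM extra sodium chloride, which matches the ionic strength of the 30 mM buffer. Equal recovery would point to a general salt effect.
4. She should add a run at physiological calcium. Even 5 mM exceeds the plasma level, and the gap under plasma conditions remains an open question.

She should resist adopting whichever buffer makes the polymers look most alike. Nobody has settled why calcium helps, and the loss at 5 mM should be treated as weaker binding in that buffer.

If the gap is constant, her routine buffer can stay for routine comparisons. If it varies, she should present every level and describe the difference as buffer-dependent. In either case, her claim about blood should rest on the physiological run.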